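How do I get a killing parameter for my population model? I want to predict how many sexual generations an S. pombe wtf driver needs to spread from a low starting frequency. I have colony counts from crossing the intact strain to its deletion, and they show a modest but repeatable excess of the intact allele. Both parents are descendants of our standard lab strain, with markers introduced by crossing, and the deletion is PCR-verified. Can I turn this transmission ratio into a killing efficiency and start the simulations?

First establish that your cross lacked a suppressor. During ordinary crosses, a wtf paralog can acquire driver sequence, apparently by gene conversion, and become an antidote. Common ancestry does not rule this out. A strong driver would then look weak, and your model would underestimate its spread through a susceptible population.

1. Rank the other wtf genes by protein similarity to your driver's poison. Prioritize close antidote-only paralogs, which lack the short poison transcript or its start codon near exon 2. Include imperfect matches.
2. From both parents you actually mated, amplify the target locus and candidates with unique flanking primers, and Sanger-sequence the entire genes. Band sizes miss substitutions, and short reads can be misassigned. Consider long reads if there are many candidates.
3. Align each allele to its reference, the other parent's allele, and the driver. Look for copied tracts, especially in the last exon, and compare repeat counts and C-terminal residues.
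4. If you find a suspect, switch to a verified stock or delete it in both parents. Compare crosses with and without it, since a matching sequence does not always suppress.
5. From driver transmission T in the suppressor-free cross, calculate k = 2 − 1/T. This fraction of unprotected spores killed is your model parameter.
6. Check your original counts against T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting a fully effective suppressor. With recombination fraction r, p is r if only the driver parent carries it, 1 − r if only the deletion parent does, and 1 if both do. Estimate r from driver-bearing spores only, because killing distorts the rest. In a double heterozygote, spores lacking both genes should be depleted.

The stakes are large: with complete killing, overlooking one unlinked suppressor halves your estimate of k. Model any confirmed suppressor as a second locus if your population carries it.

Laboratory evidence for these conversions is thin and their frequency is unknown, so your stocks may be fine. The screen also misses unrelated suppressors. Should a rebuilt cross show no drive, test one integrated copy in a divergent isolate against empty vector before setting k to zero.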